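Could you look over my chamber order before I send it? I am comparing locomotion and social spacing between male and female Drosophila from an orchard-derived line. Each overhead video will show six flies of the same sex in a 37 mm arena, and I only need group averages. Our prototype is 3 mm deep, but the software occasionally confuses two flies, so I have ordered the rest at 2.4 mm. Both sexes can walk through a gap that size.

Most people would lower the lid first, but keep yours at 3 mm. Being able to walk does not mean walking normally. At 2 mm, locomotion shifts roughly half as much again in females as in males, which can mimic a sex difference. Your 2.4 mm is untested, and even 3 mm is not proven harmless. Checking either means piloting both sexes at two heights.

Single-sex averages largely tolerate identity swaps, so use one mean per video and verify a few by manual correction. Report centre and edge separately, since pooling can hide effects.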